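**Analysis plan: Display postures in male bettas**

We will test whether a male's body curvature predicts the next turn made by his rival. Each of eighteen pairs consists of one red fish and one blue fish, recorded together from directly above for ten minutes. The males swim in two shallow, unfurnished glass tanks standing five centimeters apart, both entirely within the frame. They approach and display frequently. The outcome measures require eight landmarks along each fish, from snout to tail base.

Poses will be estimated with an ordinary multi-animal DeepLabCut project containing two individuals and eight shared landmarks.

This choice depends on whether bodies overlap in the image. When they do, multi-animal tracking tends to discard points and exchange identities, and distinguishable animals may be better served by a single-animal project with individually named parts. Our males occupy separate tanks and are viewed from above, so even their closest displays leave a clear gap. We therefore expect little benefit from that alternative.

We will label both fish across straight, curved, and flared postures, leaving reflections unlabeled. After training and tracking, each track will be assigned to a male by its tank. Validation will use hand-labeled frames from pairs excluded from training. Accuracy will be the number of points with the correct fish and landmark, within 2 mm of the manual label, divided by all manually labeled points. Abrupt jumps and implausible lengths will be reviewed before curvature is related to the rival's subsequent turn.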